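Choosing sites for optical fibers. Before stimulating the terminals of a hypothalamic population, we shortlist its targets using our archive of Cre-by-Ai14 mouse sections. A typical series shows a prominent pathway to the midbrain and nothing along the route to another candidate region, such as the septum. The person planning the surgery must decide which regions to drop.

1. Keep unlabeled candidates for now. Ai14 may miss a diffuse pathway altogether, however clear the midbrain bundle looks.
2. Inject a high-expression Cre-dependent GFP AAV unilaterally and wait three to four weeks. This brightens fine axons and identifies their side of origin.
3. Include large injections, since a small one cannot rule out a target.
4. Confirm that green somata are red and within the intended nucleus, so that you trace the right cells.
5. Inspect each candidate region serially, along with its route, before dropping it. Endings may be visible when passing fibers are not.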